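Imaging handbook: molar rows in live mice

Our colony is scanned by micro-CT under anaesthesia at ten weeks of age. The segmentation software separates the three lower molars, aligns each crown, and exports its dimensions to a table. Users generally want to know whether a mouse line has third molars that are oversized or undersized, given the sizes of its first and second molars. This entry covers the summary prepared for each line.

1. Export length and area (length × width) for identical crowns, because neither is established as the better measure.
2. Calculate D = (M3 − 2M2 + M1)/M1 per mouse with each. However precise the scan, widths can change differently from lengths and reverse the sign.
3. Bootstrap 95% intervals for both means and compare them, since reversal is documented in just one species and needs checking here.
4. Record each measure's direction, with positive meaning oversized. Give one overall verdict only when both intervals lie on the same side of zero, so that shape isn't mistaken for size.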